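Growth under a handicap enriches cells that have found a way round it.

Bacteria stripped of a mutation needed to use a nutrient may still grow on it if their starter medium contained that nutrient. New compensating mutants probably multiply beforehand, making the original mutation look unnecessary.

Likewise, slow-growing mycobacteria tolerate losing the ESX-5 secretion system only when their outer membrane leaks. Recovering such mutants therefore selects extra envelope defects. In neither case is the tested strain quite the intended one.

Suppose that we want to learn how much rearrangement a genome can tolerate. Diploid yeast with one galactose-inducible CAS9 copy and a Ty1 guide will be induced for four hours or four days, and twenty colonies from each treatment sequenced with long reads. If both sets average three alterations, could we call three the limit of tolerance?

The longer treatment demands growth during continuing injury, so it favours cells in which the injury stops. CAS9 loss corresponds to the compensating mutation or leaky membrane, and an early end to cutting could be mistaken for a limit of tolerance.

Here the injury probably creates the escape as well. Limited evidence shows that long-induction survivors mostly lack CAS9, yet carry about three alterations, like pulsed cells, at roughly a thousandth of the survival. Proceed as follows.

1. Infer no ceiling, since the effective exposure is unknown.
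2. Remove the guide plasmid and genotype CAS9, retaining negative clones.
3. Score the event that removed CAS9 separately, because it was selected.
4. Make further clones with two to four hours of galactose, followed by glucose.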